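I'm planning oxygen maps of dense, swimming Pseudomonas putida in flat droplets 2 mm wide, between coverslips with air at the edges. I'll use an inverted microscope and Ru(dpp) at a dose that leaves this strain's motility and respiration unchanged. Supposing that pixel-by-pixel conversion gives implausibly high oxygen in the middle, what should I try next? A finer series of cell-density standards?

Most people would blame dye toxicity, but your dose leaves respiration intact. More relevant is that your specimen can change its own brightness after calibration, and such changes masquerade as the thing measured. Gel researchers meet this when crosslinking reagents fade a tissue matrix's background glow, possibly through oxidation, hiding the fluorescence gained from new bonds.

In E. coli droplets, oxygen-starved central cells quit swimming and coat the lower coverslip, dimming the dye just as oxygen would. I suspect the same could give you a falsely aerated middle, though your species needs checking.

More well-mixed standards wouldn't reproduce that coating. Collect bright-field alongside each dye image, and examine the centre at high magnification. If cells have settled there, and oxygen drops to about zero just outside, mask that core frame by frame and call it inferred anoxic. Keep your intensity conversion for the shell where cells still swim.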